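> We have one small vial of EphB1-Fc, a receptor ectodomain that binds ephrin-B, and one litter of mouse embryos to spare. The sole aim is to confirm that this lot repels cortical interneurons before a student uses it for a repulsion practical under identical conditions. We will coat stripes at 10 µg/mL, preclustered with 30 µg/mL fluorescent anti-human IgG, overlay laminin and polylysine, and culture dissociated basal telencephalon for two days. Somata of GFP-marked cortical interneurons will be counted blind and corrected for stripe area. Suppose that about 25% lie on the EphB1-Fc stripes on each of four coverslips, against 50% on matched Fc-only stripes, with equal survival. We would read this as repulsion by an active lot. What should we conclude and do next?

A quarter of the somata on EphB1-Fc, against half on Fc alone, is a substantial shift, so let's see whether anything other than an active lot could reasonably produce it.

The cells might dislike the printed surface, perhaps because the clustering antibody or extra protein interferes with laminin coating. But the matched Fc stripes went through the same procedure and gave an even distribution, which argues strongly against a general coating artefact. Narrow stripes could collect fewer cells simply through geometry, but the counts are corrected for area. Could the protein be killing the cells that land on it? Equal survival makes that a poor explanation for so large a difference. Basal telencephalon is also a mixture, and as I understand it, its neuronal populations do not all respond to EphB1 alike. However, you are counting the GFP-marked cortical interneurons, and doing so blind, which deals with both cell identity and observer preference.

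It is true that positions after two days cannot distinguish active withdrawal from poorer initial attachment followed by settling elsewhere. That would matter for a claim about mechanism. Here, though, the student needs the same avoidance pattern in the same assay, and either route delivers it. The direction also fits what I know of this system, in which EphB1 can repel these neurons through ephrin-B reverse signalling, although that is background knowledge and your counts do not demonstrate the pathway.

That leaves the single litter. Four coverslips from it cannot tell us how the effect varies between litters, but the question is whether the contents of this vial work, and a similar large effect on all four answers that adequately. A dose series, blocking experiment or time-lapse recording would use scarce protein without being likely to change our decision.

With those results, I would be confident in your reading that the lot is active and repels cortical interneurons under these conditions. Give the remaining material to the student and run the practical as planned.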